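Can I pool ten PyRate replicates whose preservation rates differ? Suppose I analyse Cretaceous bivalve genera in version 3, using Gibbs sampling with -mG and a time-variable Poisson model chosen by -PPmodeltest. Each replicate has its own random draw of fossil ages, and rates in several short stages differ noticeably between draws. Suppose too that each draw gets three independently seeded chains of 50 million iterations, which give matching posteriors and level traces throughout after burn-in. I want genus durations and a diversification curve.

Best answer: Yes, pool them, and keep -mG.

The reason people hesitate is that Gibbs sampling with -mG produces occasional late jumps on some large genus-level bivalve and brachiopod datasets in PyRate v3. Ordinarily you would leave the flag off. You would also question replicates that disagree, because the difference could come either from unconverged chains or from the sampled ages.

The way to separate those explanations is to hold the ages fixed and change the seed, and your setup already does that. Long independent chains reach the same answer on every draw, and none jumps. The spread between draws therefore reflects uncertainty in the fossil ages, which is what the replicates are meant to carry into the result.

Proceed as usual:

1. Discard the first 10% of each chain, which is 5 million iterations here. Confirm that effective sample sizes exceed 200, and extend any run that falls short.

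2. Combine an equal number of samples from each of the ten age draws, so that all have the same weight. Include the draws with unusually high or low rates, since removing them would understate the uncertainty.

3. Summarise preservation rates and genus durations from the combined posterior. Expect wider credible intervals in the short stages where the draws differ.

4. For a finer diversification curve, extract each replicate's mean origination and extinction times with -ginput. Run LiteRate on each for 200 million iterations, then pool after burn-in. If time bins without fossils make LiteRate fail, use the Gibbs rates.

5. In your methods, describe the agreement between seeds and identify the stages whose rates are sensitive to dating.

Report the pooled estimates from all ten replicates, with -mG retained.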